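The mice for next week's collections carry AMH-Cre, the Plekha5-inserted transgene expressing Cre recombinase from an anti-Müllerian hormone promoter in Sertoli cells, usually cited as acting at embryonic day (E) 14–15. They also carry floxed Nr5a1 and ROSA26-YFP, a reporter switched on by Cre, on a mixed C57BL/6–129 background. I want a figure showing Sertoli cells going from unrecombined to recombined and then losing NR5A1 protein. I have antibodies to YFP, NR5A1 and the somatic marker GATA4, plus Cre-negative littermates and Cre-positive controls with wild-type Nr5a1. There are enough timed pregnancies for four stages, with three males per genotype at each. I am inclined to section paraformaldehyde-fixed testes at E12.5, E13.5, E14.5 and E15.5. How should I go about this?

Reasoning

The figure needs a first stage at which Sertoli cells have not yet recombined, so much depends on how silent the transgene really is before E14. Endogenous Amh switches on at about E11.5 to E12.5, soon after Sertoli cells are specified. A transgene can lag behind its native promoter, depending on the insertion site and background, but a quoted onset may simply mark when activity became obvious. Recombination is irreversible, so even weak early Cre expression accumulates as permanently labelled cells. E12.5 could therefore already contain YFP-positive Sertoli cells, leaving the series without a baseline, though reports from different labs disagree on whether this line recombines so soon.

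Does YFP guarantee that Nr5a1 has been deleted? The reporter needs one excision, whereas protein loss requires both functional copies to be gone and the existing RNA and protein to decay. Some YFP-positive cells should thus retain NR5A1 for a while. That is the intermediate state the figure needs, and co-staining will show it directly, but it argues for keeping a late stage.

GATA4 also marks interstitial cells, and Leydig cells will retain strong NR5A1. Once cords form, however, position distinguishes them from Sertoli cells, and they provide a useful internal staining control. Before then, I would only need to show that the GATA4-positive population lacks YFP.

Losing NR5A1 might kill Sertoli cells or weaken the promoter driving Cre. The reporter stays on once activated, though, and the Cre-positive controls with wild-type Nr5a1 will show recombination timing independently of the deletion, so this seems adequately covered.

I would collect at E11.5, E12.5, E13.5 and E15.5, giving up E14.5 to secure the baseline. At E11.5, I would identify males by PCR, since the gonads cannot yet be reliably sexed by eye. I think recombination by E12.5 is a substantial risk rather than a certainty, and I am fairly confident that E11.5 will be essentially unrecombined. The middle stages should catch an early transition, while E15.5 gives the best chance of showing protein loss.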